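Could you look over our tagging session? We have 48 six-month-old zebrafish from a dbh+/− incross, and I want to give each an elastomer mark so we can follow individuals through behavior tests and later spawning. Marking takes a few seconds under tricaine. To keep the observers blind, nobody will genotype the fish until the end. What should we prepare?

The most important preparation is a weaker bath. About a dozen of your fish should be dbh−/−, and such adults often die after the customary 0.16 mg/ml tricaine, although they survive 0.08 mg/ml. Since you cannot pick them out, all 48 get the lower concentration. Trying full strength on a few proves little, as most will be tolerant siblings.

1. Add 10 ml of buffered 4 mg/ml stock to 490 ml of system water.
2. Immerse fish singly, allowing extra time. Tag once the fish has rolled over and ignores a gentle tail pinch while breathing steadily.
3. If one keeps reacting, let it recover untagged and consult your veterinarian. Do not top up the bath.
4. Return each to clean water immediately, and check it that evening and the following morning.
5. Save tissue from any that die for genotyping.

This concentration comes from one laboratory's fin clipping experience, so confirm that it gives enough depth for tagging. Schedule spawning last, because homozygotes sometimes die while mating or soon afterward.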